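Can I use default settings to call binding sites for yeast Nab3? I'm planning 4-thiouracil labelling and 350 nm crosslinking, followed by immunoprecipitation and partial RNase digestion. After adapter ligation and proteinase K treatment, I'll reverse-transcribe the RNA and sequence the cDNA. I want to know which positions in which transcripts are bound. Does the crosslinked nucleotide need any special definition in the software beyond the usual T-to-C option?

Your reads arise when reverse transcriptase copies RNA fragments that were attached to Nab3. At a crosslinked 4-thiouridine it often inserts G instead of A, which appears after alignment as a T-to-C change. That substitution is the signal your software needs.

The exact makeup of the crosslinked nucleotide matters when you identify peptides by mass. With the same yeast labelling and irradiation, followed by extended nuclease P1 digestion and TiO₂ enrichment, the leading adduct has two phosphates. Anyone doing that should search +385.9916 Da together with the expected +306.0253 Da. You are sequencing cDNA, however, so nothing in your analysis depends on an adduct mass.

Trim the adapters, align with settings that tolerate T-to-C mismatches, and remove PCR duplicates using molecular identifiers if you have them. Call clusters enriched for conversions, exclude your strain's genomic variants, and compare replicates and a background control as you normally would. Go ahead with the standard PAR-CLIP pipeline and its T-to-C option.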